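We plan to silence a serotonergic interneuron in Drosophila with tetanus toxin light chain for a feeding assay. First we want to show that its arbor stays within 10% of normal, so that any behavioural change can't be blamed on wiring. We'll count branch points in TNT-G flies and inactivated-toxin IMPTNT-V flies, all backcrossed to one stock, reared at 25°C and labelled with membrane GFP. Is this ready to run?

**Best answer:** Many people would ask about genetic background, but your backcrossing covers that. Look instead at how you define normal: your only reference has itself been given something.

Whenever a reference nudges the measurement in the same direction as the treatment, the gap between them understates the change. Tests of whether a protein bursts red blood cells have this trouble. Buffer alone can burst some, while added protein can protect them, so a damaging protein can look harmless beside the buffer blank.

Your blank is IMPTNT-V. If both constructs add branches, the arbors could match while neither is normal, and you would wrongly dismiss wiring as an explanation for altered feeding.

So it isn't quite ready. IMPTNT-V can slightly change branching, possibly because it retains some activity, and you need to find out whether it does in your cell. Add flies with only the driver and GFP, in the same background. Count dendritic and terminal branches separately, since they can change in opposite directions. For each region, report TNT-G minus reporter-only, IMPTNT-V minus reporter-only, and TNT-G minus IMPTNT-V, with confidence intervals. Claim normal branch numbers only if the first interval lies wholly within your 10% margin.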